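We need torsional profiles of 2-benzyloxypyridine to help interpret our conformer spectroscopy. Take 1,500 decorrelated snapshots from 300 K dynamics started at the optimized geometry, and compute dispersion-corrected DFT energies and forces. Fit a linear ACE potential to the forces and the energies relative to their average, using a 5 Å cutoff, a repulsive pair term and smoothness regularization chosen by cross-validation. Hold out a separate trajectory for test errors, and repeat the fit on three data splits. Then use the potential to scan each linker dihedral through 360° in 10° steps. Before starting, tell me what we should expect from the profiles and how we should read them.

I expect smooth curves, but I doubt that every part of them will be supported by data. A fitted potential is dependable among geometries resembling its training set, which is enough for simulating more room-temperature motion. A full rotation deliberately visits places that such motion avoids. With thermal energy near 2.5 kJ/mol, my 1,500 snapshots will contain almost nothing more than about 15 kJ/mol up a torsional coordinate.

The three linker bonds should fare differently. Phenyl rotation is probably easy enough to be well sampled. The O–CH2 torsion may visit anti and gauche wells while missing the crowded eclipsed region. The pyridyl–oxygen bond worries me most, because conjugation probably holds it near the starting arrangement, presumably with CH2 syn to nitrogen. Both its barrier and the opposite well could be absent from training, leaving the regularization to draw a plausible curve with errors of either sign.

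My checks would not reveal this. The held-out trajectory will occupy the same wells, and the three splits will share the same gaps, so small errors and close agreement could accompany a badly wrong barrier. Which of my fitting choices could be invisible within the data yet matter outside it? The average energy is one, because it becomes the model's value for fully separated atoms, where all interaction terms are zero. That erases the molecule's binding energy and may leave little to push unfamiliar geometries uphill. The consequence for bond rotation had to be discovered by fitting such models and does not follow from the algebra: a false downhill stretch can appear where a barrier belongs. The evidence is slim, but I could mistake that feature for a conformer.

I will instead fix the one-body terms to isolated-atom energies, calculated in the ground spin states at the same DFT level, and leave the resulting binding energies uncentred, even if test errors rise slightly. I expect more physical profiles, with barrier heights that remain rough. DFT scans at 30° spacing will expose any spurious drops, and I will base spectroscopic assignments only on minima that survive DFT optimization.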